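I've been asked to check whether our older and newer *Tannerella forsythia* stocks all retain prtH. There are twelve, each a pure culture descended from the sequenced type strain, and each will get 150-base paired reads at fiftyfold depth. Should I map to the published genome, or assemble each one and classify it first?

I'd be comparing groups through whatever happens to map, which is risky if their membership differs. Fly workers can mistake a female-rich sample for rescue of slow-growing Minute cells, because those cells cover more wing disc in females, for unknown reasons.

That kind of error needs two kinds of member. Ancient calculus supplies them: *Candidatus* Tannerella abscondita maps to *T. forsythia* without carrying prtH or forsylisin, faking a later gain of virulence unless assembly and nucleotide identity separate the species.

My tubes hold only descendants of the reference strain, so there is no second species to swap in. I'll map directly, inspect depth across prtH and its flanks, and treat a clean gap as a deletion.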